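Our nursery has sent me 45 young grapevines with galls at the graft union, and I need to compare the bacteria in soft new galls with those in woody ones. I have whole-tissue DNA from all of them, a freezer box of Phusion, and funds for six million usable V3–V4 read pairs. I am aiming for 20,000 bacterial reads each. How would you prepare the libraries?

Your extracts contain abundant plastid DNA, which would dominate libraries made with ordinary 341F/785R. Align the primers to both grape organelles, then end the reverse primer on a conserved bacterial base that mismatches chloroplast. That alone can remove nearly all chloroplast reads, with no blocker.

Above all, buy it with a phosphorothioate linkage joining the final two bases. Phusion proofreads, so expect it to erase an unprotected mismatch and bring chloroplast back. Otherwise, switch to non-proofreading Taq.

Screen database coverage with the last five bases matching exactly, and make sure you can accept losing Cyanobacteria and parts of some other phyla.

Labs have had mixed outcomes, so first sequence a few soft and woody galls with each reverse primer, counting bacteria and each organelle separately. If chloroplast nearly vanishes, and only then, budget provisionally for 30–90% bacterial reads, the balance being largely mitochondrial.

At 30%, with a 1.5-fold pooling margin, capacity is 6,000,000 × 0.3 / (20,000 × 1.5), or 60 samples. Substitute your lowest pilot fraction before committing all 45.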